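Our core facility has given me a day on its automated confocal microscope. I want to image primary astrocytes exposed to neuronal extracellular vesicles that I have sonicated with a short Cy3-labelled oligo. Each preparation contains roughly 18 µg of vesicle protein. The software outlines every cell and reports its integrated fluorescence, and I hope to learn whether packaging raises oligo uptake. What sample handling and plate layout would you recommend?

The standard routine is to pellet the loaded vesicles in an ultracentrifuge for a clean background, but at this scale a single run can cost almost all their signal. Dark astrocytes would then tell you nothing about delivery.

Sonicate in a cell-compatible liquid and transfer everything to the well. Alongside it, plate a vesicle-free control containing identical buffer and total oligo. Calculate concentration as oligo input divided by well volume, so 1 nmol in 250 µL requires a 4 µM control. Match the input, since most oligo probably never loads. Add untreated and lipofected wells too.

After four hours, rinse the cells to clear the background and image all wells with identical settings. Report mean fluorescence per cell with vesicles minus that with oligo alone, together with the percentage of positive cells. An excess does not establish cytosolic delivery.

If astrocytes take up naked oligo readily, you will need purification, so scale up first. The warning about spinning rests on one laboratory's experience. Test any cleanup by comparing bead-captured vesicle fluorescence before and afterwards.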